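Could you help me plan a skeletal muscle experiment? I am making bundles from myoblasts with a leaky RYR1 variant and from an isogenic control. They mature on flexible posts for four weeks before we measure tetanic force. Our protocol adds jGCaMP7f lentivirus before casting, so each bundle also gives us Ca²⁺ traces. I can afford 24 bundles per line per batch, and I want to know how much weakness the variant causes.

Put the sensor in only a third of them. Four weeks of extra Ca²⁺ buffering could protect leaky fibers while impairing healthy ones, making the variant look milder than it is. The evidence comes from a cardiac model, so your bundles could show no bias or the reverse.

1. For each line, assign eight bundles to no virus, eight to empty vector and eight to jGCaMP7f. Match viral doses and repeat in independent batches.
2. Measure all bundles at the same age, stimulation frequency and bath Ca²⁺.
3. Divide mean variant force by mean control force in each group. One minus the no-virus ratio is the weakness you should report.
4. Check empty vector against no virus for transduction effects. Then divide the sensor ratio by the empty-vector ratio. A result above one suggests hidden weakness. Get its interval from the genotype-by-vector term in a batch-adjusted model of log force, and keep groups separate unless it excludes meaningful distortion.
5. Examine raw forces to see which genotype moved.
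6. Treat the Ca²⁺ traces as potentially rescued, and cross-check sensor-free cells briefly loaded with Fura-2.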